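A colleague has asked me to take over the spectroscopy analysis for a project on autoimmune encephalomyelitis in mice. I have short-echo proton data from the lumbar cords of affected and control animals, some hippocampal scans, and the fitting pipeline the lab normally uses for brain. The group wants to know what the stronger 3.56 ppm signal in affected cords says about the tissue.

Before running anything, I should open the basis set and look for glycine. In lumbar grey matter it is roughly four times as abundant, relative to creatine, as in hippocampus, while myo-inositol is about the same. If the pipeline lacks it, the fit may inflate myo-inositol to fill the peak, and I would announce gliosis on the strength of the wrong molecule.

So both go in, matched to our sequence, with the range reaching 4.2 ppm so that the 4.06 ppm resonance constrains myo-inositol. I also need consistent grey matter placement, acceptable shims, and creatine that holds steady against water.

The evidence for glycine's dominance is narrow, so I want my own check. Dropping it should leave a clear misfit at 3.45–3.65 ppm in cord while barely affecting hippocampus.

I will count the animals in each group with Cramér-Rao bounds of about 15% or less. Myo-inositol may well be the one that fails, in which case I cannot rule out its having risen too. If glycine is up, I will describe altered amino acid metabolism during inflammation and leave gliosis to histology.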